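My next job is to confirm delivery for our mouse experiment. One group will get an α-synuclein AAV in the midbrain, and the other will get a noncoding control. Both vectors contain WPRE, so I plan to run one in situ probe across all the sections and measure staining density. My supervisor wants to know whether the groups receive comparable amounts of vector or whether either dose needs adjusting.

I need to test density before relying on it. In rat midbrain, a null self-complementary AAV5-CBh vector gives less WPRE signal than its α-synuclein partner, even with 50% more injected. Whether mice and our constructs behave that way is an open question.

I'll match the stocks by droplet digital PCR, making sure replicate dilutions agree, and check that staining covers the target. Coverage could hide a weak preparation, so I'll also inject a few mice and compare WPRE signal with tissue vector DNA before neurons start dying.

Why would a null stain faintly at all? The cause isn't known. Transcripts lacking a complete reading frame might stay in the nucleus or decay sooner, or the preparation might simply be less potent. That last possibility would mean a real shortfall, which is why I need the DNA.

If DNA and signal both match, I'll use density at that time point. If control DNA is lower, I'll investigate the lot and injections. If only the staining is lower, I'll keep the dose and drop the density comparison.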